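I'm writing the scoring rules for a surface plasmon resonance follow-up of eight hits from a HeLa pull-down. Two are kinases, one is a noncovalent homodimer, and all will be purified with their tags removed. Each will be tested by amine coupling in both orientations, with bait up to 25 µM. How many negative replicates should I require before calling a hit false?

Consider first whether purification changes what any candidate displays. Your dimer may have free subunits in lysate but be almost wholly paired when concentrated. If a sample's state denies a probe its site, repetition just reproduces the miss. Malaria researchers meet this when one antibody finds no parasites in fixed, heavily infected mosquito guts, probably because fixation changes the shape it recognises. More fixed guts would not help.

For you, a bait that binds only the monomer can give negatives in both orientations indefinitely, apparently because each subunit covers the site on the other. Your rule would then confidently strike out a real interaction. This is known from just one pair, but it is cheap to check.

Give the dimer an extra scoring condition, whatever your replicate count. Immobilize it at low density with light activation, and log the response. After two negative orientations, apply a brief acid pulse, starting with 10 mM glycine at pH 3 for 30–60 seconds and moving toward pH 2 if necessary. Once the immobilized response settles at half in running buffer, repeat the bait titration. Score specific, dose-dependent binding as "binds monomer", a blank without verified halving as "unresolved", and only a blank after halving as "drop".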